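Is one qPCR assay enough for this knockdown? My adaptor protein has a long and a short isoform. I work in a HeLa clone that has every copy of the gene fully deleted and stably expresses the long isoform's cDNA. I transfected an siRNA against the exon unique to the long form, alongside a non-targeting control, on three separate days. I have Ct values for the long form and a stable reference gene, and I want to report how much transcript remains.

Best answer: A hurried report would wrongly put the short form at 100% if your cells expressed both. An siRNA matching one isoform often raises or lowers the others, depending on the siRNA and usually by less than the target changes, so normally each needs measuring.

Your clone, however, has lost the gene and carries only the long cDNA. There is no sibling transcript to shift, so one assay is enough. Subtract the reference Ct from the target Ct, subtract the control's corresponding difference, and report 2^(−ΔΔCt) with its spread across transfections.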